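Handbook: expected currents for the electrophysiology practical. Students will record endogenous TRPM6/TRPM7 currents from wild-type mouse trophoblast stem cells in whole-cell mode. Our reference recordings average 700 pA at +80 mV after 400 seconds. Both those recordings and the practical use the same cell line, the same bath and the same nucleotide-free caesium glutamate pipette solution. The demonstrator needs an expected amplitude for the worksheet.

Native TRPM6/TRPM7 current is inhibited by MgATP despite the presence of TRPM6, so nucleotide-free recordings overstate the amplitude about threefold when the pipette will contain 5 mM. Here, neither set of recordings includes MgATP, and the reference value applies directly.

1. Put 700 pA on the worksheet, because the cells and solutions are unchanged.
2. Give the spread of the reference recordings too, since individual cells vary.
3. Have students measure at +80 mV after 400 seconds, so that they compare fully developed currents under the same conditions.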